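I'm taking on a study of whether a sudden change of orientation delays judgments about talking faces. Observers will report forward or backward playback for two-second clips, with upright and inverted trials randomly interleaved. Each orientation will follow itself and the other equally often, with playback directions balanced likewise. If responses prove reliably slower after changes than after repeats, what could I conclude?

A prominent normal-or-odd feature keeps changing during a judgment about a different oddity. That can bias and delay answers, probably through association with the responses and the effort of switching. If I wanted the effect of inversion itself, I could mistake those additions for face processing, and would block orientation in counterbalanced order.

Here, though, switching is what I'm studying, and blocks would remove the events I need. Interleaving is appropriate. I'll compare log reaction times on change and repeat trials within each orientation. Slower responses after changes would let me conclude that switching orientation carries a time cost in this task.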